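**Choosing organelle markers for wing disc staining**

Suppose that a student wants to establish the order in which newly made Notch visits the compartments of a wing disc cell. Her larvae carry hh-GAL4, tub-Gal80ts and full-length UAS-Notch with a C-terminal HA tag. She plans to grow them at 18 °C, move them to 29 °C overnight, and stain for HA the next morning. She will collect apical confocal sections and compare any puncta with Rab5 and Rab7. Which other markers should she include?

The signal in such images arises when warming inactivates Gal80ts and allows GAL4 to drive the transgene. Overnight induction therefore gives a mixture of old and new protein, whose order of travel no set of markers can reveal. Yet two hours at 29 °C is already enough for antibody detection. Notch then appears in single, well-separated posterior cells, in puncta around the nucleus that belong to the endoplasmic reticulum (ER). These cells provide the start of a pulse-chase without any need for clones, so the essential extra marker is one for the ER.

1. Raise larvae at 18 °C and divide siblings into unshifted, two-hour and overnight groups.
2. Fix and stain with rat anti-HA 3F10 at 1:500 and anti-Calnexin99 at 1:100. Image the full cell height, since apical sections can miss the perinuclear puncta.
3. If unshifted discs stain, fix the leak first. If no group stains, check the genotype and antibody. Try a longer pulse if only overnight discs stain, or a shorter one if labelled cells merge.
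4. Once unshifted discs are blank and pulsed discs show scattered cells with ER puncta, give fresh larvae the same pulse and return them to 18 °C. Fix after 0, 1, 2 and 4 hours.
5. Stain parallel samples for HA with Calnexin99 or with the Golgi marker Golgin84, also at 1:100. Use Rab5-CFP and Rab7-YFP for endosomes.

Some Notch reaches the Golgi after one hour of chase. It covers the apical membrane after two, and by four it is also in endosomes. The C-terminal tag then appears in the nucleus as well, probably on the cleaved intracellular domain. The labelled cells may not be typical of their neighbours, so the route should be reported for those cells.

The student should add Calnexin99 and Golgin84, and build her series on the two-hour pulse.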